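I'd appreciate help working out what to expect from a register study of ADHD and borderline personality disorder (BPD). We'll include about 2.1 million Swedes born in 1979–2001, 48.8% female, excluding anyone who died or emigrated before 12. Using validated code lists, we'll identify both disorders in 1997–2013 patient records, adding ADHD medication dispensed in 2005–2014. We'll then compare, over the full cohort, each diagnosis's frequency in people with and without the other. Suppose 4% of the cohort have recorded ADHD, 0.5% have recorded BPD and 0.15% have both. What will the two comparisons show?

Of 2.1 million people, 84,000 have recorded ADHD, 10,500 have recorded BPD and 3,150 have both. That leaves 80,850 with ADHD alone, 7,350 with BPD alone and 2,008,650 with neither. Independence would give only 420 with both.

To reach these counts, a disorder must lead to care and then to a code or prescription within the recording window. Childhood ADHD in the oldest members and future BPD in the youngest can be left behind. This limits conclusions about lifetime disorder, but the supplied percentages already describe recorded diagnoses, so the arithmetic is unaffected.

Pooling could then create overlap if both diagnoses concentrated in the same sex and birth years. A 7.5-fold excess, however, would require something like both being confined to the same 13% of the cohort. In practice, recorded ADHD leans male and younger, whereas BPD leans female and, in this cohort, older. Pooling is therefore more likely to understate the association than to create it.

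Both comparisons will show strong co-occurrence. BPD will be recorded in 3.75% of people with ADHD (3,150/84,000) against about 0.36% of those without (7,350/2,016,000), a prevalence ratio of about 10.3. ADHD will be recorded in 30% of people with BPD (3,150/10,500) against about 3.9% of those without (80,850/2,089,500), a ratio of about 7.8. The percentages differ because ADHD is eight times as common, and both directions share the same crude odds ratio of about 10.6.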